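If every design goes into a pool in equal amounts, will every design come out? Researchers who clone synthetic DNA into bacteria can find many designs rare or absent afterwards, even at identical lengths. The cause is unresolved, and picking more colonies helps little. Once a handling step has skewed a mixture, further sampling inherits the skew.

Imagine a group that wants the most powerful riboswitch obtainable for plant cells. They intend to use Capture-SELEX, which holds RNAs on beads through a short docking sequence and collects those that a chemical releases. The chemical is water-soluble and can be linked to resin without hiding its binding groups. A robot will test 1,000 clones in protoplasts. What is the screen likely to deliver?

Loading the beads stands where cloning stood, and the robot is the colony picker, limited to whatever came through. The resemblance is one of pattern, for here the reason is understood. An RNA that pairs its docking sequence with another part of itself attaches poorly, whatever its talent for regulation. The screen may well deliver respectable switches while understating what the library could do. In yeast the rejects can include the very best, but that evidence is narrow, and for plants it is only grounds for checking.

Cloners can try again with their missing designs. Repeating capture would reject the same folds, so this group needs a parallel selection on a column bearing the chemical, for about ten rounds. Its late pools may appear useless on average. The group should nonetheless test several hundred of their clones individually, repeat the assay on any exceptional one, and measure its attachment to the capture beads to learn whether capture could ever have found it.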